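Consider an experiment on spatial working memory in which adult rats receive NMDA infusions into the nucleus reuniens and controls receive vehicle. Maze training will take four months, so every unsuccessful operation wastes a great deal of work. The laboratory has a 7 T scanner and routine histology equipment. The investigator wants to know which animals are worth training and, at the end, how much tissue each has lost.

NMDA causes rapid oedema, then neuronal loss and gliosis. At 7 T, the T2-bright region is clear and largest at one hour, while vehicle leaves almost none. Scan then, and treat little or no signal as probable failure. Brightness overstates final volume roughly fivefold, so measure damage by tracing the neuron-free zone on NeuN sections. Cresyl violet also stains glia, and low-magnification tracing captures only about half the lesion, less after long survival. Results differ between laboratories, so check your first scans against both stains before excluding animals.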